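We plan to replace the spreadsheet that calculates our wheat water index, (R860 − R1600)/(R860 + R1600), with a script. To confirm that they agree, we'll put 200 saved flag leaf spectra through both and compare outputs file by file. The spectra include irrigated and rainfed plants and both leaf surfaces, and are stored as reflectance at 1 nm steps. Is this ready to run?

**Best answer:** Interpolation is the usual suspect in such checks, but your files already contain both exact wavelengths.

The mixture of surfaces does catch the eye, because a score that responds to an incidental trait misleads when the things compared differ in that trait. A wheat flag leaf's underside reflects more near-infrared and less near 1600 nm, probably for reasons of structure or composition, so it scores wetter on this index.

That effect may well be in your files. However, each comparison is between two calculations on the very same spectrum. Whatever the face contributes reaches both programs equally, and cannot make them agree or disagree.

So yes, run it on all 200 as planned. Subtract one output from the other for each file, and look at the largest absolute difference. If it is within rounding error, adopt the script.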